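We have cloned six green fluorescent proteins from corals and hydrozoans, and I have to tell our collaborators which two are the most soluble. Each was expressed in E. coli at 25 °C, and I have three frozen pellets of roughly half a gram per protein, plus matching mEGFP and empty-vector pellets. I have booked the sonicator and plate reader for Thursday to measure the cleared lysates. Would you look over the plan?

Change the lysis step to gentle detergent extraction. Being green does not rule out being aggregated, and a sonicator can disperse such material until all six proteins appear soluble.

Weigh the pellets and add 4 mL of B-PER per gram, so 2 mL for half a gram. Vortex lightly without foaming, then rock for 15 minutes at room temperature. If any lysate is viscous, give them all nuclease. Set aside a sample of each, and spin the rest at over 20,000 × g for 10 minutes. Take off the liquid and suspend the solids in an equal volume of B-PER.

Read both within the linear range and subtract the empty-vector values. Send your collaborators the two proteins with the largest fraction of their combined signal in the liquid, provided mEGFP extracted well and the lead exceeds replicate variation. Check by SDS-PAGE for nonfluorescent insoluble protein.

Keep a short sonicator booking for a few split samples. Other labs' findings are mixed and the bias has no established size, so see whether it affects your proteins.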